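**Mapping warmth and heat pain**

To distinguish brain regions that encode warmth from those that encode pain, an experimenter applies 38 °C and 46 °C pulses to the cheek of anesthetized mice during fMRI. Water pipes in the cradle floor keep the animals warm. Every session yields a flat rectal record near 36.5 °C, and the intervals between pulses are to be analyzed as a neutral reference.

Such flat records arise because the water is adjusted until one small patch of skin takes in the whole body's heat deficit. Depending on the cradle and air, that patch can reach a noxious 44–47 °C while the back stays near 35 °C, so the reference may be far from neutral. Measure between skin and floor, directly over the pipes, with a probe calibrated in the magnet. If it reads above about 39 °C, warm the enclosure to around 36 °C so the floor can run cooler, and measure again.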